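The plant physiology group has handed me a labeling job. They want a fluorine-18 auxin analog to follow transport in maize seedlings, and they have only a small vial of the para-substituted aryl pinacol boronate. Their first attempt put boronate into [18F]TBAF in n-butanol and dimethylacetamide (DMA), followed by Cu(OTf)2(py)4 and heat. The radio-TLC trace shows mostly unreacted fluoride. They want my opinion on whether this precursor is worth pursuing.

A quick verdict would blame the molecule for what may be a mixing problem. Their copper went in last, so it never had the fluoride to itself. With so little precursor, that can forfeit around half the attainable conversion, and compensating with bigger portions would empty their vial.

The change I care about is five minutes of room-temperature stirring with copper and fluoride before any boronate enters. For that I need low-base, dried [18F]TBAF in 200 µL n-butanol and 4.9 mg copper complex in 100 µL DMA. Once the timer rings, I'll introduce 7 µmol boronate in 300 µL DMA and hold at 110 °C for 10–15 minutes, then cool and dilute with 1 mL water. Those volumes keep butanol:DMA at 1:2, which matters because conversion drops when alcohol is scarce.

The para substitution is encouraging, since this would not fix steric hindrance. Still, the effect has little testing behind it. I'll repeat both sequences side by side and confirm the product by HPLC co-injection before giving my opinion.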